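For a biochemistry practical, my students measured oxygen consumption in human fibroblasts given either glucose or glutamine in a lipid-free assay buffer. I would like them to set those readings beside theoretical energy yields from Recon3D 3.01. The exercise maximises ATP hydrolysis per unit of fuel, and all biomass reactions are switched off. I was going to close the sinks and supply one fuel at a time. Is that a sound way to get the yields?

First confirm that the model makes no ATP from nothing. Close all uptake, sinks and demands, leave only your ATP hydrolysis objective and secretion open, and maximise. The answer should be zero. This matters because a default triglyceride sink can act as a free fuel supply.

Closing that sink causes a problem when Recon3D 3.01 must make biomass without lipids, since its generic Rtotal acyl groups then need a synthesis route added from real acyl-CoAs. Your exercise has biomass switched off, and oxidising glucose or glutamine requires no new phospholipid. Your plan is sound without that addition.

Allow oxygen, water and the buffer's inorganic ions, then set one fuel's uptake to 1 mmol per gram dry weight per hour. Maximise ATP hydrolysis and divide by fuel uptake to obtain the yield. Close that fuel and repeat with the other. Have students record oxygen uptake too, and remind them that these are theoretical maxima. Living fibroblasts leak protons and release lactate, so they recover less ATP per fuel molecule.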